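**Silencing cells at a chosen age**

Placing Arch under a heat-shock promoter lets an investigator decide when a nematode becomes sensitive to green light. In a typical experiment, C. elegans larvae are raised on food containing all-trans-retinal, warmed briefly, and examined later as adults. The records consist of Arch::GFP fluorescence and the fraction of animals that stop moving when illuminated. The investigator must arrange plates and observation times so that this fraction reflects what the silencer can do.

Build the schedule so that retinal feeding overlaps with accumulated protein. Feeding only before induction gives essentially no paralysis, because the free cofactor seems to become inadequate about 6 hours after withdrawal, whereas Arch activity takes about 12 hours to develop. Fluorescence will not reveal the failure, since unloaded Arch::GFP is just as bright.

Seed plates with bacteria containing 500 µM retinal. Heat shock late L4 larvae at 37°C for 30 minutes, and let them recover on those plates at 20°C in darkness. Test with 550 nm light 12 to 24 hours later, when most should stop. If retinal-free plates are required, postpone the move until 24 hours after induction. Bound retinal sustains the response for at least a further day.

Include one group fed continuously and another never fed retinal. When fluorescent animals ignore the light, feed them retinal for 3 hours and retest. Recovery indicates missing cofactor.

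These timings rest on limited behavioral evidence, so confirm them when changing opsin, stage, temperature or dose.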